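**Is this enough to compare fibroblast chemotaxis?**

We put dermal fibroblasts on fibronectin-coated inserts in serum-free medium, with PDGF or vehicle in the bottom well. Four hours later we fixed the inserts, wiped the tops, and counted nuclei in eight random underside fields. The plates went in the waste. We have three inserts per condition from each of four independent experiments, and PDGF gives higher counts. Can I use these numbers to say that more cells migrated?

**Best answer:** Yes, the standard count suits this experiment. It becomes misleading when many cells cross and then fall into the bottom well, which is mainly a concern after a day or more, especially with serum on top or treatments that loosen adhesion. Your cells spent just four hours in serum-free medium, so go ahead.

Average the fields within each insert, then average the inserts for each condition within each experiment. Compare PDGF with vehicle using the four paired results, and report the effect with its confidence interval and the incubation time.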